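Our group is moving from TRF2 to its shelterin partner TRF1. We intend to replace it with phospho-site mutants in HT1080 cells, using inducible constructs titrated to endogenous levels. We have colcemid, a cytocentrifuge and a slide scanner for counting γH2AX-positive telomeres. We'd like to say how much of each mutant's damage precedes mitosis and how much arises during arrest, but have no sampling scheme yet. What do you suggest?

Overexpression artefacts would be most people's first thought, and your titration takes care of them. The harder matter is that you want to separate two processes in time while modifying the complex that holds one of them back. A waiting period measured with normal components needn't survive their replacement, and if it shrinks, a sample meant to show the state beforehand already includes the response.

The customary scheme calls foci at 2 h of colcemid inherited, relying on mitotic deprotection needing about four hours. With TRF2, one amino-acid change seems enough to break that rule. I can't say whether TRF1 mutants do the same, but if so, you would assign too much damage to interphase and too little to arrest.

I'd collect three samples from every allele, and from control, knockdown-plus-vector and wild-type rescue lines. Score 45 untreated interphase nuclei, 15 metaphases after 2 h of 100 ng/mL colcemid and 30 after 24 h, in each of three biological replicates. Check that TRF1 knockdown gives nuclear foci and that wild type removes them, or clean nuclei will tell you little. Then subtract the wild-type mean from the mutant mean within each sample type.

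If the nuclei show an excess, the early metaphase foci may be partly inherited. If they don't, but the 2 h spreads do, read that as accelerated mitotic deprotection, and report the rise from 2 h to 24 h as only its later portion.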